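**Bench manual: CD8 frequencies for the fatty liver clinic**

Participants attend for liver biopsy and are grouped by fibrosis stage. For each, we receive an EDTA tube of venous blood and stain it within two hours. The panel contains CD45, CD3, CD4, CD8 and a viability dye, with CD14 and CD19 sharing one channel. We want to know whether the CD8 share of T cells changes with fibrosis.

Keep the shared CD14/CD19 dump and gate as usual.

1. Select lymphocytes, singlets and live CD45-positive cells to remove debris and aggregates.
2. Exclude dump-positive events to remove monocytes and B cells. In liver tissue, this can discard strongly functional CD8 cells that have acquired CD14, but fresh blood contains very few.
3. Report CD8-positive, CD4-negative cells as a percentage of CD3-positive cells, so all stages share a denominator.

If liver digests are ever added, measure CD14 separately in those, because labs disagree about the size of that subset.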